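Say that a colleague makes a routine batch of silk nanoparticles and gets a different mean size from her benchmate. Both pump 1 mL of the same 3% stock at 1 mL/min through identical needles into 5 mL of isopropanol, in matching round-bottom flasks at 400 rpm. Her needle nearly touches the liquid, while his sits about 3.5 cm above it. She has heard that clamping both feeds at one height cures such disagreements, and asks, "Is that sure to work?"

It isn't certain, but it is the first thing to try. For single drops in a small flask of aqueous ethanol at this speed, a 3.5 cm fall makes mixing roughly five to eight times quicker, which rivals or beats doubling the stirrer setting. Matching rpm alone therefore doesn't make two procedures equivalent. That gain hasn't been established for sustained feeding, so she should check whether height accounts for this size gap.

Have each person make replicate batches at both needle positions, clamped and measured from the liquid surface. Keep the stock, flow rate, needle bore, stir bar, temperature and work-up the same. Record polydispersity and yield as well as size.

If size follows the needle position whoever makes the batch, by more than the batch-to-batch scatter, a shared height is the fix. If it follows the person, compare how they wash, resuspend and measure the particles. Either way, put a clamped height in the shared protocol, starting with 1.75 cm at 400 rpm, which is a good compromise for silk.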